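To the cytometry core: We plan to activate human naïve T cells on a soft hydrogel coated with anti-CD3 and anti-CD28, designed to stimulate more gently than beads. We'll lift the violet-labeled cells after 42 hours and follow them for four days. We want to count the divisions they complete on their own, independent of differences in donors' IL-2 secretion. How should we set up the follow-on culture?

The variable you want to exclude is also something your cells rely on to live. Simply abolishing such a variable trades one source of error for another, since little may be left to measure at the end. Blocking IL-2 and adding nothing would probably leave your last harvests too sparse to locate the plateau, and you might blame the gel for an apparently small burst.

After bead activation, the solution is to block IL-2 and CD25 while also supplying IL-2. About 30 U/mL, although beyond what the antibodies neutralize, maintains naïve cells without making them divide longer. Whether that holds after gentler stimulation needs testing.

Wash twice, take a baseline count, and replate in 5 µg/mL MQ1-17H12, 1 µg/mL basiliximab and 31.6 U/mL IL-2. Prepare antibodies-only and plain-medium wells too, and bring us samples daily for absolute live counts by generation. We will look for improved late survival, corrected for division, with no rise in mean division number over the antibodies-only wells while those remain countable. If there is a rise, titrate the IL-2 down before comparing donors.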